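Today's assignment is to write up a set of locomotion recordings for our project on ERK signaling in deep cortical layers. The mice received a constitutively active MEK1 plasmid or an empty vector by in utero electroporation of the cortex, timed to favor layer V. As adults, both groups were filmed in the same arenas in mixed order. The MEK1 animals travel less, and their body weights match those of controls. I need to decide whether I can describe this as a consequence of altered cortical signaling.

I should run the standard comparison and, if the difference holds, attribute it to the cortical manipulation. I will check the tracking blind to group, calculate total distance for each mouse, and estimate the difference with a confidence interval, allowing for litter and sex.

I would hesitate if these mice came from an Rbp4:Cre cross. That driver would turn on MEK1 in liver as well, causing enlargement and a risk of death under routine food restriction. Sluggishness in such animals could be systemic, however well matched their littermates were. Our plasmid was electroporated into cortex, so that route to liver disease is absent. I have no need for a liver survey or a second driver before writing, and any later reaching work can use normal monitored rationing.

What remains is ordinary interpretation. I will confirm in sections where the transfected cells settled before naming a layer. I will also examine moving speed and time in the center, since distance alone cannot distinguish motor difficulty from reluctance to explore.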